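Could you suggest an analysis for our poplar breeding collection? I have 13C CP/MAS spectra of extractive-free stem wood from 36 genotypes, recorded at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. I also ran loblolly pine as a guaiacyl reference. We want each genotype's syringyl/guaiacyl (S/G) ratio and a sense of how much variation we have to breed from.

Subtracting the pine would understate that variation and roughly halve your ratios, although the order would largely hold. Pine has a 153 ppm shoulder that probably strips out true S intensity.

Instead, fit one typical genotype with S at 153 ppm and G at 148.5 and 146.5 ppm. Freeze everything except amplitudes, fit the whole collection, and divide S area by total G area. Expect much closer agreement with HSQC and pyrolysis mass spectrometry. Other groups have had mixed outcomes, so verify high, middle and low genotypes by HSQC before choosing parents.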